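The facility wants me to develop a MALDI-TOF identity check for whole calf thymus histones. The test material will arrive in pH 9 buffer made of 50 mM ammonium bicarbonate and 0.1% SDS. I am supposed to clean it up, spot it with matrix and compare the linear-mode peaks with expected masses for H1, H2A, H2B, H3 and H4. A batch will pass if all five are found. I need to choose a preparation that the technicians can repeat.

A peak on this instrument comes from protein that has precipitated, stayed through the washes, redissolved and ionized. The spectrum therefore reflects my cleanup as well as the batch. Acetone precipitation from this buffer leaves H1 undetectable, favors H4 and gives intact spectra with +98 Da satellites. The evidence amounts to very little and none of it is quantitative, but losing H1 before spotting would make me fail a good batch.

I'll write the procedure around trichloroacetic acid (TCA), which retains H1. The technician adds 33 µL of 100% (w/v) TCA, a drop at a time, to 100 µL of sample and keeps it on ice for 30 minutes. The tube is spun at 10,000 g for 10 minutes at 4°C and the supernatant removed. The pellet gets two washes of 500 µL ice-cold acetone, with a 5-minute spin at 16,000 g and 4°C after each, and is air-dried. It should then redissolve and show any starting H1 without satellites. I won't set limits on histone ratios, because TCA skews them toward H1.

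Anyone preferring acetone must first run one H1-containing sample through both methods, with input, pellets and supernatants on a gel and both pellets in the spectrometer. Trouble in both would send us to shared reagents and handling, including the acetone washes. Trouble in neither would clear acetone, and trouble in acetone alone would rule it out.

Why does acetone do this? For H1, the cause isn't known. It might stay in solution, refuse to redissolve, or be lost during a preceding concentration step. The satellites are probably a chemical modification by acetone under basic conditions, though noncovalent sulfate or phosphate adducts could also account for them.

I don't need either question resolved to choose, since TCA keeps H1 whatever the cause. The written procedure will specify TCA.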